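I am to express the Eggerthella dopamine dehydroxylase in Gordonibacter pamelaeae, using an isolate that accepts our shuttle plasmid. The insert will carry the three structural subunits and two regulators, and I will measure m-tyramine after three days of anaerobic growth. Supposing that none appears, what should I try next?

A stronger promoter is tempting, but first I should ask how the insert got its edges. We are choosing part of a working system by the names of its genes. Names mostly record resemblance to known proteins, and say little about what an enzyme depends on. A helper with an unpromising name gets left behind, and the new cell may have nothing to replace it.

Here the discarded genes are the rest of the dopamine cluster. If they matter, I would be blaming a usable host for an incomplete insert, and more transcription would be unlikely to help.

In G. urolithinfaciens, this short insert is inactive. Activity there takes five accessory genes, dadhD–H, including a helicase-domain gene and a hypothetical one, yet does without the predicted membrane anchor. The five probably support production, maturation and electron transfer. For my species this is only a suspicion, which a longer insert should test.

So my next construct will take the whole co-induced cluster, whatever the annotations say: dadhA–I with dadR and dadS, under native regulation. I won't borrow the catechin cluster's accessory set, which fails to support this enzyme in the established host. I'll put the short and complete inserts into both species and measure product by LC–MS/MS. If only the complete one works in my isolate, the omitted DNA was the trouble. If it works only in G. urolithinfaciens, I'll continue there with the cluster intact.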